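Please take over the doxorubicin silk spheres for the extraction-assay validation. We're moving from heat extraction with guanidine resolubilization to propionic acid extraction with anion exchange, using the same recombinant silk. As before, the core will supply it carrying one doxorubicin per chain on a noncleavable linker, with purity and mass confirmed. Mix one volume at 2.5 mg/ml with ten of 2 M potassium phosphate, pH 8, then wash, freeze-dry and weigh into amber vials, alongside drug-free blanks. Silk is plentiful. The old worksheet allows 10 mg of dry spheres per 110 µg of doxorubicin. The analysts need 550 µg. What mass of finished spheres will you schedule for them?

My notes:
The worksheet scales to 50 mg, since 550 µg is five times 110 µg. What I need to settle is whether that ratio survives the change in purification. Doxorubicin is about 544 g/mol, so 110 µg is roughly 0.20 µmol. At one drug per chain, 10 mg then implies a conjugate of about 49 kDa, which is sensible for a recombinant silk. The old figure therefore looks like simple stoichiometry for spheres made almost entirely of conjugate.

The two routes can leave silk with different residual ions, folding and aggregation, and that could alter sphere size, surface charge and affinity for the drug. If I were soaking free doxorubicin into the spheres, I couldn't carry the loading over. Here every chain brings its own covalently attached drug, and the sequence and linker are unchanged. Poorer precipitation would lose silk and doxorubicin together, lowering my yield while leaving the content per milligram alone.

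Could something else contribute to the weight? The core is confirming purity and mass, which covers appreciable host protein or acid-damaged chains. Leftover propionate or column salt gets diluted and washed away, and bound counterions would weigh little against a chain this large. The 2 M phosphate and moisture after drying are bigger potential contributors, but those steps are the same ones behind the old worksheet, so I see no reason for a meaningful shift.

The noncleavable linker means the analysts won't recover free doxorubicin with a simple solvent wash, but that was equally true of their previous material. If the new spheres dissolve or digest differently, their validation will measure it, and the amount of drug in the vial is unaffected.

I'll schedule 50 mg of finished, dry doxorubicin spheres, with drug-free blanks alongside. That corresponds to 20 ml of conjugate and 200 ml of phosphate before losses, and plentiful silk lets me start with enough to weigh out the full amount. I'm confident the old ratio holds without a new loading study.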